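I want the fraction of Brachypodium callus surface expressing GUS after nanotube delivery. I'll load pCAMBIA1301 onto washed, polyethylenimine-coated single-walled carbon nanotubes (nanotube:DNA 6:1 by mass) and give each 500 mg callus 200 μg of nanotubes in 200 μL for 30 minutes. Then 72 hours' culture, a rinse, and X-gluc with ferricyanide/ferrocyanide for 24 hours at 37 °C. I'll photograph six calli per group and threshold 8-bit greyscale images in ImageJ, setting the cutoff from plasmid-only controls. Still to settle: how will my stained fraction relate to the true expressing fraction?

My threshold will measure darkness, because converting to greyscale discards the distinction between blue, black and brown. So I need to ask whether anything besides GUS makes treated calli darker than plasmid-only calli.

The nanotubes are the obvious difference. They are black, their cationic coating sticks to negatively charged cell walls, and aggregates lodge in crevices where a rinse won't reach. Is there enough to matter? A 500 mg callus has a few square centimetres of outer surface, so I'm applying roughly 50 μg per square centimetre. Retaining just a tenth would give an absorbance of roughly 0.2, with reflected light crossing the layer twice. That could halve the brightness of pale callus, and even 1% retention could make dark specks if clumped. Three days of growth won't remove them. My plasmid-only controls contain no carbon, so their cutoff cannot cancel this.

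Polyethylenimine can also injure cells and cause browning, again only in the treated group. I'm less sure of its size, but it pushes the same way. Nonspecific blue worries me less: the intron in pCAMBIA1301's GUS prevents bacterial expression, and the controls share the tissue's baseline endogenous activity.

Could missed expression offset these errors? Faint staining may fall below the cutoff, but there is no reason for that to balance the deposits. Delivery of a roughly 12 kb plasmid through cell walls is probably sparse, so the false area could easily exceed the real one.

I therefore expect my stained fraction to overestimate the expressing fraction, and it could be substantial with no expression at all. I'll keep the colour images and score blue hue, setting the cutoff on calli given the same nanotubes loaded with a plasmid lacking GUS. Photographing before X-gluc will map existing dark patches, which I'll report as unscorable where they could hide blue, and a fluorometric MUG assay can confirm activity.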